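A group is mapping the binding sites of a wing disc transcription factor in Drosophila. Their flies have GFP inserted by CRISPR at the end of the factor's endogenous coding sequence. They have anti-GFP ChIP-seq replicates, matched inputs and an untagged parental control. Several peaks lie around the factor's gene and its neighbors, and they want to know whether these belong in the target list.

Read depth scales with DNA copy number. If a region's dosage rises by a factor c, both ChIP and input rise, and subtraction gives c × (ChIP − input). An added BAC or fosmid makes c exceed one across its source interval, which can turn background into peaks that untagged controls miss.

Here the tag sits in the endogenous gene, so the locus and its neighbors have normal dosage and c = 1. Call peaks against input and the parental control as usual, and include the nearby ones on the same criteria as all others.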